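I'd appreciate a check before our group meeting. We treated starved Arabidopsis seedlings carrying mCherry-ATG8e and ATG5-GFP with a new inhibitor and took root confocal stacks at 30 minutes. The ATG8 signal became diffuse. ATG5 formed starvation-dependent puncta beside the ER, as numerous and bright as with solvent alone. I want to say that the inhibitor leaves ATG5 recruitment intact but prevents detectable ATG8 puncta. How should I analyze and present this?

Your reading is sound, and ordinary image quantification will support it. Trouble arises when an early marker goes diffuse and someone concludes that it never reached a membrane. Protein on many tiny structures can look soluble, so that claim needs fractionation. Your early marker still forms normal puncta in response to starvation, which means you have observed its recruitment directly.

Go ahead with the stacks you have:

1. Hide the treatment labels and select the same root zone in every seedling.
2. Apply one detection threshold per channel across all conditions.
3. Count puncta per imaged volume for both reporters, and measure background-subtracted intensity for the ATG5 puncta.
4. Average within each root, then plot the treatment differences with confidence intervals, keeping independent experiments identifiable.
5. Show both channels from the same cells, using matched display settings across treatments.

Use your sentence as written. It makes no claim about whether ATG8 is lipidated, which would be a separate question, and you need no membrane preparation to present it.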